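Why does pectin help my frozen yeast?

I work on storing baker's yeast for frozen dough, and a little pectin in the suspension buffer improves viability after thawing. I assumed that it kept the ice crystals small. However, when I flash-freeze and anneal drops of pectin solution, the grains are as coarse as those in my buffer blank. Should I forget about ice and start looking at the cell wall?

Put yeast in the drops before you change direction. Your images tell you what pectin does by itself, but some inhibition can emerge only when additive and cells are together. The evidence for that is limited to one polymer with red blood cells, so you will have to find out whether yeast and pectin behave similarly.

Make four tubes containing buffer, pectin, washed yeast, and pectin with washed yeast. Use the pectin dose that protects, and give both yeast tubes the cell count you normally store. Splat 6 μL onto a slide at −78 °C, anneal for 20 minutes at −8 °C, and average the ten biggest grains in each field. Do this with at least three separate cultures.

Now divide the pectin-with-yeast size by the yeast-only size. That denominator stops you from crediting pectin for yeast merely getting in the way of the ice. If the answer is clearly less than one, and less than pectin divided by buffer, you have cell-dependent inhibition that might help viability. If pectin still does nothing, turning to other explanations is reasonable.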